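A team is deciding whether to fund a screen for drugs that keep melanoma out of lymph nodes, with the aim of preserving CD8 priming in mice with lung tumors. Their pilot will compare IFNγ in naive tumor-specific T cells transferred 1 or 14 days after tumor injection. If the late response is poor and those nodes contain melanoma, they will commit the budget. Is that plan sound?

Each IFNγ value comes from a tumor of a given age and a node with a given burden. The pilot changes both, so its difference cannot be assigned to invasion. Established nodules can yield activated cells with little IFNγ in clean nodes, in which case blocking spread would not suffice. The plan is therefore unsound.

Labs differ on this, so check first. Add day 7 transfers and a noninvasive line, measuring division, IFNγ and nodal tumor five days later. If cells divide in tumor-free nodes but make little IFNγ, do not fund the screen on this rationale.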